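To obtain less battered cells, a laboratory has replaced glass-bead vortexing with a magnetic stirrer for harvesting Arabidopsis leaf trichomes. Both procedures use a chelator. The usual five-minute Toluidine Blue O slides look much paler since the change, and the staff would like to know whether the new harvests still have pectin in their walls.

Stain the stirred harvest for about an hour before drawing any conclusion, using equal volumes of buffer-washed suspension and 0.02% dye, protected from light.

The reason follows from a simple model. Write wall color as C(t) = P × A(t), where P represents the acidic polysaccharide present and A(t) is the fraction reached by dye at time t. The color ratio between two harvests is then their P ratio multiplied by their A ratio. It says something about composition only when access is similar.

Vortexed trichomes mostly turn pinkish purple within five minutes, plausibly because bead damage makes A rise quickly. Stirred trichomes reach that color within an hour. Waiting cannot add pectin, so their early pallor cannot be taken as its absence, even though the damage explanation is not established.

To find where A levels off, score both harvests at 5, 30, 60 and 120 minutes, and keep a time when neither is gaining positives. Persistent pallor suggests low P only if Ruthenium Red is weak too. Confirming depletion, or excluding partial loss, requires chemistry.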